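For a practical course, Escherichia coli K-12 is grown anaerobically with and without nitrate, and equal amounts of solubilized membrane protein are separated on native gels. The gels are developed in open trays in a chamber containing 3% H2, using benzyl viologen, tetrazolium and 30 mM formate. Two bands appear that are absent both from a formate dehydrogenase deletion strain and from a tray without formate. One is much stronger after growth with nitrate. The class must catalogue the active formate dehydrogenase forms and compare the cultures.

Question 1. In what circumstances does chamber gas cause an activity gel to undercount complexes?

Answer. This happens when the enzyme is a hydrogenase and the atmosphere is its source of substrate. A few percent H2 dissolves to only a few tens of micromolar, which can leave a major form undetected. An inventory then calls for a sealed vessel of pure hydrogen.

Question 2. What supplies the electrons for these two bands?

Answer. They come from formate, which is dissolved in the buffer at a generous concentration that does not depend on the gas. The tray without formate confirms that chamber hydrogen is not producing these bands. Pure H2 would give formate dehydrogenase no extra substrate and could strengthen unrelated hydrogenase staining.

Question 3. How should the class proceed?

Answer. They should keep staining in the chamber as usual, photograph the gels until the pattern settles, and list both bands by position. They can report that one form shows more activity after growth with nitrate, treating the intensity difference as qualitative.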